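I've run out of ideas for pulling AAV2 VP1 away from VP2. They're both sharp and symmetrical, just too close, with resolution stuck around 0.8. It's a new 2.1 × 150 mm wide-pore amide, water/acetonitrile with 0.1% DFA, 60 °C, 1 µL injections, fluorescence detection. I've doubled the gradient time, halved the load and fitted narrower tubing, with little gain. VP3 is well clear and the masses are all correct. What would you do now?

I'd lower the column temperature to 25 °C. Heat weakens partitioning into the column's water layer and crowds this pair together. Use your original gradient, equilibrating fully, allowing for later elution and watching the pressure. The optimum may vary by column, so try 35 and 45 °C too, following the peaks by mass and checking recovery and carryover. Remeasure any VP1:VP2 ratios taken at 60 °C, since overlap can credit enough VP1 signal to VP2 to reverse their ranking.

If that isn't enough, replace the DFA with 0.1% TFA in both solvents and repeat the screen. Its stronger ion pairing changes selectivity and suits fluorescence, although it costs MS signal. Then flatten the gradient around the pair.

If you only need VP ratios, CE-SDS is a good fallback, since it separates these two easily by size.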